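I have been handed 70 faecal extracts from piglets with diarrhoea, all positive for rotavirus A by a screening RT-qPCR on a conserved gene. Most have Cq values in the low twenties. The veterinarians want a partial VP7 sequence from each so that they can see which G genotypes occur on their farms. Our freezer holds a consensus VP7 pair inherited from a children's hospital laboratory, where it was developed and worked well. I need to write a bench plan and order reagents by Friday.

My first thought was to run the hospital pair and repeat the weak samples. However, its record comes from human strains, and pigs carry their own diverse VP7 lineages. A low screening Cq shows that RNA is plentiful, but says nothing about whether these primers bind. I could lose whole lineages, however strong the samples. Adding degeneracy to one pair would dilute each matching primer while keeping me tied to the same sites, so I will plan a pool.

1. I will collect recent porcine VP7 sequences from our region and align each lineage separately, marking where the hospital primers sit.
2. Unless those primers fit throughout, I will design one pair per lineage around a stretch of about 180–230 bases that distinguishes the genotypes. This step matters most. I want closely matched 3′ ends and few degenerate positions, and I will shift any primer that cannot manage both.
3. I will check for cross-dimers and combine the pairs in a one-step RT-PCR, starting at 0.2 µM per primer.
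4. I will heat-denature the double-stranded RNA before adding enzymes, follow the kit's reverse-transcription and extension conditions, and try 45 cycles with annealing near 55°C.
5. I will gel-purify and sequence the products, then compare them with genotype references.

I am borrowing this design from swine influenza typing, where the evidence is limited, so I cannot promise a yield. Before committing the batch, I will run both the old pair and the pool on known positives from every lineage, alongside blanks. Any strong extract that amplifies another segment but fails VP7 will send me back to the alignment. Short reads will give provisional genotypes, and finer classification will need longer sequences.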